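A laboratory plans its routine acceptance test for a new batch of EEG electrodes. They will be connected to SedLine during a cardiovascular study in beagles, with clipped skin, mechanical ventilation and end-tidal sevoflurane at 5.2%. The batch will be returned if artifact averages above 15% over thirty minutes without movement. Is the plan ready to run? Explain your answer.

Model answer: The test judges a sensor while its source may be producing almost nothing. In that condition, an error indicator cannot be assumed to describe the hardware, because a correctly recorded silence may trigger it too, perhaps through background noise.

Here 5.2% is about 2.5 times the minimum alveolar concentration, enough to suppress the cortex heavily. Good electrodes could therefore be rejected, and the plan needs changing.

SedLine sometimes reports suppressed canine EEG as artifact, and at this dose roughly half the record may be flagged, with wide scatter. Isoflurane and propofol appear to give much less artifact at peak suppression, for unexplained reasons, so few flags do not establish an active cortex.

The laboratory should test at about 3.2% sevoflurane, confirming continuous EEG on the raw trace. Any flagged stretch should be examined with its suppression ratio, muscle activity and impedance. If artifact clears as continuous activity returns, with the electrodes untouched, it should not count against the batch.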